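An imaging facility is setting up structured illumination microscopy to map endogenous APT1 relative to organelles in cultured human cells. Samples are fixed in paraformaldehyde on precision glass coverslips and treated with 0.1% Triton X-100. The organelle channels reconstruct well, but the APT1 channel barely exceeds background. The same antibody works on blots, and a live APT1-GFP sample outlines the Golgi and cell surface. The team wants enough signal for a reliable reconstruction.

Most people would lengthen the exposure and try saponin to protect a lipid-anchored protein. To see why that falls short, consider where the photons come from.

Specific signal is roughly proportional to protein retained × fraction of epitopes accessible. Gentle handling protects the first factor, but if the second is near zero, the product stays tiny on any microscope. Overexpression can compensate by raising the first. GFP needs no accessible epitope, but this bulky tag appears to relocate APT1, so its pattern cannot serve as the target.

The blot shows that the antibody binds denatured APT1, which suggests raising accessibility by denaturing the specimen. After fixing and quenching, omit Triton and incubate for 30 minutes in 5% SDS, 10 mM Tris base and 1 mM EDTA, pH 9.0. Heat for 5 minutes at 95°C, cool, wash out the SDS, block and label. The expected signal is largely mitochondrial.

Masking remains an inference, and experience elsewhere is mixed. Test both preparations against knockout cells, and inspect mitochondrial shape with TOM20 before trusting fine detail.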